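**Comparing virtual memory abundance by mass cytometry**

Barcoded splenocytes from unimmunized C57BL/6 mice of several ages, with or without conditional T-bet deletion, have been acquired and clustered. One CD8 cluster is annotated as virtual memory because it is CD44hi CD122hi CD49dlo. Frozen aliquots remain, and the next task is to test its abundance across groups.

**Problem:** These markers also capture Ly49+ CD8 regulatory cells on any instrument. Their midlife peak and apparent T-bet independence, neither shared by virtual memory cells, bias groups unequally.

**Fix:** Restain aliquots with metal-tagged anti-Ly49 clone 14B11 in its own channel. Partition the cluster in every mouse, count only Ly49− events as virtual memory, and test both subsets separately. Runs without Ly49 measure only the combined population.

**Check:** Agreement between laboratories is incomplete. Confirm in your samples that Ly49+ events are strongly enriched for Helios and that naive CD8 cells stain Ly49-negative.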